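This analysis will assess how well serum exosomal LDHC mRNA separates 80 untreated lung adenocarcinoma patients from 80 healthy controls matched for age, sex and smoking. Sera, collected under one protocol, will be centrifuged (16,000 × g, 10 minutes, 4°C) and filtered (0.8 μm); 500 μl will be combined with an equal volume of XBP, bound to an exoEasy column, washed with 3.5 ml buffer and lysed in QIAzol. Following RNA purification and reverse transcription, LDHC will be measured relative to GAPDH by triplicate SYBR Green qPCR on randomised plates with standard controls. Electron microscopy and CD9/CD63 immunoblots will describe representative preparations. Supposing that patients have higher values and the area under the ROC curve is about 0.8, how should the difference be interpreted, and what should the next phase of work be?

My first question is what else reaches the column, since XBP and the membrane capture vesicles broadly and cellular debris could bring its own RNA. However, 16,000 × g pellets cells, platelets and large fragments, and the 0.8 μm filter catches stragglers. To create this separation, surviving debris would have to carry substantial RNA and differ systematically between groups handled identically. That seems unlikely, particularly as LDHC is largely restricted to testis and tumours. The spin and filter also remove some large vesicles, while the wash leaves some lipoprotein, so I would call the material an extracellular-vesicle-enriched fraction. Microscopy and CD9/CD63 blots support that description without locating LDHC specifically in exosomes.

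Next I consider the dullest step, clotting, which also makes platelets release vesicles containing GAPDH mRNA. Could the denominator explain the result? Patients would need consistently less GAPDH, perhaps by a cycle or so as a rough guide. Cancer tends to raise platelet counts and vesicle release, which would more probably shrink the ratio, and the raw Cq values will show which transcript moved.

Finally, QIAzol extraction can carry over a little DNA, which SYBR Green would report if amplified. Phase separation removes most of it, and clean no-RT controls and melt curves would settle that concern.

I would therefore read the result as a real increase in vesicle-associated LDHC relative to GAPDH, with moderately good discrimination: a random patient outranks a random control about 80% of the time, with a rough 95% interval of 0.73 to 0.87. Tumour origin is plausible but unproven. Next, I would lock the assay and cutoff and validate them prospectively in an independent, clinically relevant cohort including stage I disease, benign nodules and inflammatory lung disease, asking whether LDHC adds to CT and CEA. Paired tumour tissue and sera taken before and after resection would test its source.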